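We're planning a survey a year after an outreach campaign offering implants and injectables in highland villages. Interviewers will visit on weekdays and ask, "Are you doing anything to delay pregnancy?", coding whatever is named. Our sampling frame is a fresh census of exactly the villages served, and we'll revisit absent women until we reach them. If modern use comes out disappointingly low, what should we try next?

Most people would suspect that you'd missed the women served, but your census and return visits make that unlikely.

I'd look at how much your question leaves to interpretation. Asked what they are doing, people may leave out something done to them months ago, or something they aren't yet comfortable sharing. Those explanations are untested, but both could apply to your campaign's methods. Continuing users would be entered as nonusers, and a useful programme might be judged a failure.

Try naming the methods. This isn't just for finding withdrawal and periodic abstinence: reported implant and injectable use can double. Modern gains can match traditional gains when every method is counted, and usually surpass them under most-effective-method coding. Other teams' results are mixed, so check in several villages first.

Ask the open question about the past month, then describe and ask about each method not mentioned. Above all, don't skip women who said no. Keep both answers, and tabulate the gain by method and village. Follow up large gains with insertion or injection dates and a comparison of interviewers, because a prompted yes can also be mistaken.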